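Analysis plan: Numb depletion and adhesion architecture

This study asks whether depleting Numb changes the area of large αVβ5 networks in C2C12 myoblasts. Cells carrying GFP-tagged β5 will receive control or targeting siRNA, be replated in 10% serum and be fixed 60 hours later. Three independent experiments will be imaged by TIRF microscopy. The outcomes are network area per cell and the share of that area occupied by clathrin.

Cells will be replated on thin fibrillar collagen I, which yields networks within one to three days. Vitronectin takes about ten, so even controls could lack networks at fixation. Because this difference is poorly quantified, a pilot will score the fraction of network-bearing cells on both coatings at 24, 48 and 72 hours.

Networks will be segmented from interconnected β5 and stonin1 signal. They are mostly clathrin-free, so a clathrin mask would underestimate them. Clathrin coverage will be reported separately as clathrin-positive area inside the network divided by total network area.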